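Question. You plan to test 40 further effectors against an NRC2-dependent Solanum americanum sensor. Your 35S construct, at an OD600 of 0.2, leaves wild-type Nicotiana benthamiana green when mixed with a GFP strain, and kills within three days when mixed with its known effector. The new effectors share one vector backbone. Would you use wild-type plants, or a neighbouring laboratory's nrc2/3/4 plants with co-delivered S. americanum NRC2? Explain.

Model answer. A receptor moved between species may activate its new partners spontaneously. Some S. americanum sensors do this to N. benthamiana's NRC helpers, killing every spot regardless of effector, and the second option exists to rescue such screens.

If that applied here, this sensor would kill when accompanied only by GFP. Those leaves stay green, while the response to the known effector shows that the resident helpers can transmit its signal. It is therefore both quiet and functional in wild type, and replacing the helpers would add a strain to every mixture for no benefit.

Use wild-type plants. Co-infiltrate the sensor with each effector at the established density, include GFP and the known effector as controls, and score at three days. Retest hits with an unrelated sensor, as in any screen.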